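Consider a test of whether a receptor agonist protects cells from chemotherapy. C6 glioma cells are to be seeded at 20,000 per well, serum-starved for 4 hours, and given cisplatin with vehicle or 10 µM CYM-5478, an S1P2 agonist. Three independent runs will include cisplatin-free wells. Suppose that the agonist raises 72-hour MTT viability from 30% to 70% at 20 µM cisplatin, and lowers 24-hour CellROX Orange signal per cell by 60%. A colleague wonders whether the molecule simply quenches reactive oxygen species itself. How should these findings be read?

I'll start with what direct quenching would require. CellROX Orange reports oxidation accumulated inside cells, so a scavenger would have to intercept more than half of the relevant oxidants before they reached the probe. At 10 µM, it would be competing with millimolar glutathione and with very fast enzymes such as superoxide dismutase and the peroxiredoxins. Ordinary sacrificial antioxidants, such as N-acetylcysteine, are typically used at millimolar levels. Some compounds work at low concentrations by acting catalytically or trapping radicals in membranes, but CYM-5478 has no thiol, phenol or metal centre to suggest this. Its pyrrole ring can be oxidised, but that hardly makes it an efficient scavenger. I also see no strong platinum-binding group that could inactivate much of a twofold excess of cisplatin.

Next I wonder whether MTT could exaggerate survival, since receptor signalling can alter growth or metabolism. Going from 30% to 70% would require more than a doubling of signal unrelated to protection. An effect that large should appear in cisplatin-free wells given the agonist, and normalising each arm to its own cisplatin-free value accounts for it. The lower oxidant signal per cell also fits with real protection.

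Meanwhile, the receptor offers a coherent explanation. C6 cells express S1P2, which signals through Rho and can oppose Rac, a component needed to activate some NADPH oxidases. That would reduce oxidant production, although the lower signal could partly reflect healthier cells as well.

I would read these findings as real protection from cisplatin with reduced oxidative stress, most likely mediated by S1P2. Direct quenching is an unlikely explanation. To make the receptor attribution firm, I would check that S1P2 knockdown, supported by the antagonist JTE-013, removes both effects, as I expect it would.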